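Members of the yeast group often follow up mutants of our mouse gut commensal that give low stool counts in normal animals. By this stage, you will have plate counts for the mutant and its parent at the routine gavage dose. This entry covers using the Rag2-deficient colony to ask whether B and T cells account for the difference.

A dose that distinguishes two strains in normal mice can yield equal burdens in immunodeficient ones, where even a poor colonizer may catch up.

1. Give Rag2-deficient mice each strain at the routine dose and one tenth of it, because a tie at one dose cannot establish immune evasion.
2. If they still match, dilute toward the parent's colonization threshold. The sparse evidence is bacterial, so yeast doses need testing here.
3. Confirm any gap in new mice, with a complemented control, where the parent colonizes dependably. Persistence shows a function beyond countering lymphocytes.
4. Record every dose, since conclusions can change with it.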